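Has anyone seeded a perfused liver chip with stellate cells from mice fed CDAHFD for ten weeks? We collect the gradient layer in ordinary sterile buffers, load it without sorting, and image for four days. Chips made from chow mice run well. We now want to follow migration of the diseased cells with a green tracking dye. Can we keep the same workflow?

CDAHFD livers can already contain bacteria, probably from the gut, so sterile handling alone may leave every chip contaminated. Put 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin in all buffers from digestion onward, and keep antibiotics in the circulating medium. Match the chow treatment, since longer-term effects are untested. First watch diet, chow and buffer-only wells daily for growth.

Also change your dye. These fibrotic livers yield fragile, droplet-filled cells that already glow green. They appear to be stellate cells, but check with desmin, CD45 and F4/80.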